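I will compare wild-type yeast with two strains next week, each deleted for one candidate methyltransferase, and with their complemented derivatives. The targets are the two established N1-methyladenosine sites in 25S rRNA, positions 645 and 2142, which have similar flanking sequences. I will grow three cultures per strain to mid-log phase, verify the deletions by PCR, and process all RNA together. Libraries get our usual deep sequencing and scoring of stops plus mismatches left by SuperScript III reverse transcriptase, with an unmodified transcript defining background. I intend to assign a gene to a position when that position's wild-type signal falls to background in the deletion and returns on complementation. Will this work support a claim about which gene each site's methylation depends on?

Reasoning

A methyl group at N1 blocks adenosine's normal base pairing, so SuperScript III tends to stop or misincorporate there. The enzyme also stalls at RNA structure, and broken templates produce ends that resemble stops. However, the unmodified transcript shows us the sequence-driven background, and breakage does not reproduce a site-specific mismatch signal. Since we score both outcomes and compare each position with itself across strains, neither effect should imitate a loss followed by rescue.

The similar flanks could matter if reads were assigned to the wrong site, but a short shared context does not make ordinary sequencing reads ambiguous. We might also worry that stopping at 2142 hides 645, because the transcriptase travels towards the RNA's 5′ end. The sites are about 1,500 nucleotides apart, though, far beyond a typical library insert, so they are read from separate cDNAs. With rRNA so abundant, each should have ample coverage.

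Heat and alkali during preparation can rearrange N1-methyladenosine to N6-methyladenosine, which the transcriptase reads almost silently. That would look like lost methylation, but all the RNA is processed together. It would weaken the wild-type and complemented samples too, and could hardly erase just one site in all three cultures of one deletion.

Finally, deleting a methyltransferase can disturb ribosome assembly or a neighbouring gene. Complementation addresses the neighbour, along with unrelated mutations. An assembly defect could increase unmethylated precursor, but mature 25S dominates in mid-log cells, so this would only dilute the signal modestly and would not take it to background. A gene could still be required indirectly, which would matter if we claimed that its protein transfers the methyl group itself. Our claim is only that methylation depends on the gene, and that holds either way.

Yes, we can be confident that this design supports the intended claim. Loss to background in a verified deletion, followed by recovery on complementation, is sound evidence of dependence at that position, and we should go ahead as planned.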